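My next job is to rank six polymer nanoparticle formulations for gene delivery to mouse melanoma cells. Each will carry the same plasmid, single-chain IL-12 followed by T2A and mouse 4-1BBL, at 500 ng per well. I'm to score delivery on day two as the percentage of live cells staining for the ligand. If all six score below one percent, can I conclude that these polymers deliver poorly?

That score requires a protein to reach the membrane as well as DNA to reach the nucleus, and my marker is a type II protein encoded downstream of a secreted one. In that position a marker can go missing from successfully transfected cells. Perhaps the earlier signal peptide engages the ribosome with the translocon in a way that spoils the later insertion, but the mechanism hasn't been established.

When 4-1BBL follows IL-12, the positive fraction can be about a hundredth of what separate plasmids give. Even a good formulation could score below one percent, so I might reject all six while their wells were filling with cytokine. Low staining would tell me almost nothing about the polymers.

I need the cargo rebuilt with the membrane protein leading: Kozak sequence, full-length 4-1BBL without its stop codon or an added signal peptide, T2A, and IL-12 with its p40 signal peptide. The ligand is displayed well that way despite the tail that T2A leaves on it. Before screening, I'll use a transfection reagent we trust to compare the new plasmid with two separate ones at the same total DNA mass, staining intact cells and assaying the medium at about 48 hours. Once both products show up, I'll load it into the six formulations.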